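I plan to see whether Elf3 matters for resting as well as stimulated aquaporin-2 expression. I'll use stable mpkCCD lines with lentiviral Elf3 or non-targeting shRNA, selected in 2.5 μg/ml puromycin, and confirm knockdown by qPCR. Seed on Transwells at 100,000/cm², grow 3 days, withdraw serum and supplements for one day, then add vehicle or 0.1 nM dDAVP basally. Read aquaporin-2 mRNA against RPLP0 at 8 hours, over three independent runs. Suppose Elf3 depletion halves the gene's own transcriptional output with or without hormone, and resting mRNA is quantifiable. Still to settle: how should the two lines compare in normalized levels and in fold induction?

The amount of aquaporin-2 mRNA reflects synthesis and decay. The lines are stable and spend four days on filters before treatment, so the knockdown will have had ample time to affect the resting pool. With transcription halved and decay unchanged, the Elf3 line should start at half the control level.

One point to think through is whether 8 hours is too early, since the mRNA may still be rising after dDAVP. That would matter if the lines approached their new levels at different rates. However, the approach is governed by the timing of the hormone response and the mRNA half-life, and the assumed effect changes neither. The message left over from rest is halved, and the message made after stimulation is halved too. Their sum is therefore half the control value at any time, whether or not a plateau has been reached.

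RPLP0 corrects for RNA input, and an effect on the aquaporin-2 gene's own transcription leaves that denominator alone. Both lines share the vector, puromycin selection and serum withdrawal. Resting mRNA is quantifiable, so the vehicle values can be used to calculate fold induction.

For illustration, set control vehicle to 1 and suppose dDAVP raises it to 10. The knockdown would read 0.5 and 5, which is tenfold induction in both lines. I should therefore plot all four groups relative to control vehicle within each run. Setting each line's own vehicle to 1 would hide the effect.

Normalized aquaporin-2 mRNA should be about 50% of control in the Elf3 knockdown under both vehicle and dDAVP, equivalent to a ΔCt about one cycle higher. Fold induction should be the same in the two lines, meaning that Elf3 supports both resting and stimulated expression without changing the proportional response to hormone.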